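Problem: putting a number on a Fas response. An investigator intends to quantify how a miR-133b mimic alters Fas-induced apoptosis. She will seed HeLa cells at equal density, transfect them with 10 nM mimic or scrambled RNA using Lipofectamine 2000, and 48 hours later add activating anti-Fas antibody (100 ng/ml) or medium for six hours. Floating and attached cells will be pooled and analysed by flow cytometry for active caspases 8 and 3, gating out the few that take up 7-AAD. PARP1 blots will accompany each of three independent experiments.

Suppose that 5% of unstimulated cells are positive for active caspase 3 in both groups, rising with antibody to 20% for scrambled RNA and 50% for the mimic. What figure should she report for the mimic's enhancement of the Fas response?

Both stimulated values include the 5% of cells that are positive without antibody, so this background must be subtracted. Fas adds 15 percentage points with scrambled RNA and 45 with the mimic, and the raw ratio of 2.5 understates that contrast. Excluding 7-AAD-positive cells could hide late apoptosis, but few are present at six hours and the floating cells were collected, so the gate will barely shift the result.

She should report a threefold enhancement of Fas-induced caspase 3 positivity (45/15), equivalent to 30 additional percentage points. She should calculate this within each of the three experiments and give the mean and spread, with PARP1 cleavage as supporting evidence.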